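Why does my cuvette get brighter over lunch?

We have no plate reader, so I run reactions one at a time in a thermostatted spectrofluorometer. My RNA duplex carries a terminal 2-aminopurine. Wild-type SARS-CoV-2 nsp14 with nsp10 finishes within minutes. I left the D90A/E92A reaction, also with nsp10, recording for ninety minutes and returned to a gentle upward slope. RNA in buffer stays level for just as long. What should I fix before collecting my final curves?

Most people would scrub the cuvette and repurify everything to remove RNase. That will not help if the mutant itself is cutting slowly. Labs have mixed results on whether it can, and FRET or gels may show nothing, so test your batch first.

Using separately purified proteins, record four equally long runs: RNA alone, RNA with nsp10, RNA with mutant, and RNA with both. Hold concentrations, temperature and instrument settings constant. A comparable slope with either protein alone suggests contamination. A slope that needs both supports intrinsic activity. Leftover wild type would behave the same way, though, so use a clean cuvette, run wild type last, and remember that carryover can also occur during purification.

Take RNA alone as zero and equimolar free reporter as full conversion, then compare linear slopes per unit enzyme. Final brightness exaggerates the mutant's relative activity because wild type ran out of substrate early. Check that batch on a cleavage gel too, and state whether you detected activity, under what conditions, and with what detection limit.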